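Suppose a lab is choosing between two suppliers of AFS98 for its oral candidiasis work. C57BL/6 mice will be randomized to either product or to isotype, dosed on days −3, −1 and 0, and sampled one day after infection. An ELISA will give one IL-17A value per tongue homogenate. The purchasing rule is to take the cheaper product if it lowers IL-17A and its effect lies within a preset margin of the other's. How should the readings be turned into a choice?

Each reading arises from the usual response to infection, the treatment's effect, and variation among mice and assays. On a log scale, write

y = μ + τ + ε,

where μ is the isotype mean, τ is the product's total effect, and ε is the variation.

The term τ includes every cellular route by which the antibody acts. That causes trouble when τ is credited to macrophages, because in these tongues blockade depletes Langerin⁺ dendritic cells without clearly reducing Langerin⁻ macrophage-like cells. Naming a cell would require separate counts of Langerin⁺ cells, residents and recruits. The purchasing rule, however, depends only on τ, so ordinary group comparisons suffice.

Randomization gives ε the same expected value in every group. Subtracting group means therefore cancels μ and gives these estimates:

τ(cheap) = mean y(cheap) − mean y(isotype)

Δ = mean y(cheap) − mean y(costly)

Calculate a confidence interval for each. Buy the cheaper antibody if the interval for τ(cheap) lies below zero and the interval for Δ lies inside the preset log-scale margin. Otherwise, order the costlier one.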